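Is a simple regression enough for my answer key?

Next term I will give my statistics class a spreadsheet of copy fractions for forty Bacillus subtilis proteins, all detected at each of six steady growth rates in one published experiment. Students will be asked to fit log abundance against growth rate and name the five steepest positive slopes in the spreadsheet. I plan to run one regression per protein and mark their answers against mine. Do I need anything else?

No, your plan is right for that question.

You would need more if the class had to identify proteins that generally rise with growth in B. subtilis. In that species, as in E. coli, a protein's slope often varies between datasets and can reverse, so general conclusions require separate fits to independent datasets and a comparison of the results.

However, you are asking for the steepest slopes "in the spreadsheet". Those are fixed by the numbers you hand out. They stay the correct answers regardless of how much noise or real regulation went into the numbers.

Take the natural logarithm of each fraction, regress it on growth rate with an intercept, and record the slope and its standard error. Every protein was detected throughout, so there are no zeros requiring a pseudocount. Specify the logarithm base and the growth rate units in the question, so that the students' values will match yours. Then sort the forty slopes from highest to lowest and put the top five in your key.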